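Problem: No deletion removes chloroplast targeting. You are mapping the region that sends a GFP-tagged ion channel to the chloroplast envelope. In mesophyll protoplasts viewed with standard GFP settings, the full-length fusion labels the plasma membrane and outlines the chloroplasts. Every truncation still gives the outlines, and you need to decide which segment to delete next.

Pause the cloning and test whether the full-length construct's outline is GFP. Despite chlorophyll's red peak, chloroplast autofluorescence can draw a green rim that no deletion will remove. Acquire a green-channel lifetime image and compare the rim with plasma membrane GFP, typically 2–3 ns, and the usually shorter-lived chloroplast interior. Alternatively, unmix spectra using GFP and unlabeled chloroplast references. Resume mapping only if the rim contains GFP and markers then place it in the envelope. Otherwise, these images provide no evidence of a targeting region to map.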